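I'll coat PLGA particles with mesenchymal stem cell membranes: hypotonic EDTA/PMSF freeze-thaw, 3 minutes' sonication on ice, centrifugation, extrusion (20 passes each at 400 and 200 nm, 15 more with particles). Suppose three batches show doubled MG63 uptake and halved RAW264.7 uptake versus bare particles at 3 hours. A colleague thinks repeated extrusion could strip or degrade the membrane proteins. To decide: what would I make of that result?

I'll follow the proteins from cell to particle. During lysis, cold, EDTA and PMSF limit proteolysis, although some peripheral proteins wash away. Brief sonication on ice fragments membranes with little heating, and centrifugation leaves some material behind. At the extruder, some membrane sticks to the filters, but that mainly costs yield. Integral proteins are anchored in the bilayer and are far smaller than 200 nm pores, so they travel with it as it reseals. Even 55 passes shouldn't break peptide bonds. To overturn my reading, extrusion would have to remove or inactivate most of the relevant protein, which seems unlikely.

Next I follow the particles into the uptake measurement. Could particle or label loss during coating explain the numbers? That would push both cell types in the same direction, as would a simple change in settling. It doesn't readily give doubling in one and halving in the other across three batches.

I'd take the result as good evidence of a reproducible, functional coat that favours MG63 uptake and reduces macrophage uptake at three hours, a fourfold shift in relative preference. It doesn't identify which membrane components are responsible, but it gives me no reason to suspect extrusion damage or change the protocol.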